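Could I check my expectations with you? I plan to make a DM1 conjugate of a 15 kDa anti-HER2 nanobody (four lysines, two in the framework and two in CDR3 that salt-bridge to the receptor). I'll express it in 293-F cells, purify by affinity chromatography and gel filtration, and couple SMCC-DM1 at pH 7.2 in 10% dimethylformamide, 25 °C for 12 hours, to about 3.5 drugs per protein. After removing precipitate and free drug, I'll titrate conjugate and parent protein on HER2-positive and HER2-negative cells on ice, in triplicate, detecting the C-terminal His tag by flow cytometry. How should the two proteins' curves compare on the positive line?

SMCC-DM1 attaches through an NHS ester, which turns a lysine's positively charged amine into a neutral amide carrying a bulky drug. Your nanobody has only five amines, counting the N-terminus, so an average of 3.5 drugs can't be reached without using CDR3. Those two lysines are probably well exposed when no receptor is bound. If all five sites react similarly and independently, each is about 70% modified, leaving roughly a tenth of the molecules with both salt bridges available.

So I'd expect the parent to give a normal saturating curve, and the conjugate to be shifted well to the right, possibly never reaching a plateau in your range. If only that intact tenth bound, the shift would be roughly tenfold, though the real size depends on each site's reactivity and contribution to binding. The His tag should remain detectable, and both proteins should stay near background on the negative line.

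To preserve binding, I'd add a C-terminal cysteine and couple a maleimide-linked payload there, then run the same titration.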